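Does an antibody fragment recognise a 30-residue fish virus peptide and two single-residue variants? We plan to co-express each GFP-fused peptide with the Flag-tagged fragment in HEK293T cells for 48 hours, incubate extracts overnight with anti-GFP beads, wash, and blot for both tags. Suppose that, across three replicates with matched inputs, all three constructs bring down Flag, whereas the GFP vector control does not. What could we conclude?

You could conclude that the fragment recognises all three peptides in this assay, so neither substitution abolishes binding. Their affinities may still differ, since an overnight pull-down of overexpressed proteins can recover both weaker and stronger binders.

GFP is roughly eight times the size of the peptide, so could it be distorting the result? Masking by the tag would matter if a construct had failed to bind, but none did. Binding to GFP itself or to the beads would have brought down Flag in the vector control, which was negative with matched inputs. The reproducible recovery of Flag therefore depends on the attached peptide, and both variants retain recognition.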